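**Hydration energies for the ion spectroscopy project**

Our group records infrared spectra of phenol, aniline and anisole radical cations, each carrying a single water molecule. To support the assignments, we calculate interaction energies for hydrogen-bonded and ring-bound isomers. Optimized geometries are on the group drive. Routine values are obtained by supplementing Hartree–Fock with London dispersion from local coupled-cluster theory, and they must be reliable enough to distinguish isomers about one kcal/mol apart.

The usual approach takes both energy terms from one spin-pure determinant, which needlessly gives up accuracy. In this method, HFLD, only dispersion requires restricted orbitals. For ions like ours, a restricted reference energy tends to add several tenths of a kcal/mol of error.

1. **Run unrestricted Hartree–Fock (UHF) on the complex, the ion and water, all in the basis of the complex.** The shared basis provides the counterpoise correction.

2. **Calculate ΔE_ref = E_UHF(complex) − E_UHF(ion) − E_UHF(water).** This is the step where the choice of reference counts. Check that you have not copied energies from the quasi-restricted orbitals (QROs). Do not switch on the strength of MP2 tests, because UHF can do badly there and well here.

3. **Compute E_disp with QROs and report ΔE_ref + E_disp.** Mixing determinants is acceptable because dispersion is almost insensitive to the reference.

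4. **Use TightPNO, TCutPNO = 10⁻⁸ and aug-cc-pVTZ/aug-cc-pVQZ extrapolation for final values.** Cheaper NormalPNO settings with a smaller basis can blur isomer gaps by more than half a kcal/mol. Confirm that virtual orbital localization succeeded, since large diffuse bases can disrupt it. Skip extrapolation of the pair natural orbital space, which converges unevenly.

5. **Log ⟨S²⟩ for the complex and the ion.** Strong spin contamination can make UHF worse than either alternative. When a value passes about 0.95, against the ideal 0.75, calculate QRO and restricted open-shell totals as well. This is a warning level rather than a firm boundary. Otherwise, keep UHF.

6. **Validate a typical isomer with canonical or DLPNO-CCSD(T), especially if the references disagree.** The UHF advantage rests on limited evidence, and neither its cause nor a general direction of error is established.

7. **Examine the local energy decomposition of the DLPNO-CCSD(T) result.** If nondispersive correlation is large, use that full method. HFLD can miss several kcal/mol of binding in hemibonded isomers, and no change of reference repairs this.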